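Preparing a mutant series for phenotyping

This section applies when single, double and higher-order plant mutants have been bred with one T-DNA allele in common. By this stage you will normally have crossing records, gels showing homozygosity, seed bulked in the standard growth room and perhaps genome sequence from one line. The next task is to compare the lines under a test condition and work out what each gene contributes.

1. Note each founder and sample the experimental seed generation. Plants from one homozygous stock can pass on different rearrangements beside the insertion, invisible to genotyping and routine growth.

2. Above all, assemble the locus from long reads for every line. A clean sequence applies only to the line that supplied it.

3. Scan depth several hundred kilobases each way, since duplications can exceed read length. Relative to the genome-wide median, diploids give about 1 normally, 1.5 with a heterozygous duplication and 2 with a homozygous one. Define breakpoints with split reads.

4. Screen the lines and parental stock for any variant, since either may be mixed. Sampling n random plants finds a type of frequency p with probability 1 − (1 − p)^n.

5. Score parental plants individually under the test condition, where hidden classes may emerge.

6. Remake the key genotype with an independent allele of the shared gene, and test cosegregation with any variant, to learn what the phenotype follows.

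7. Mark unsequenced flanks as undetermined, because nobody knows how often relatives differ.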